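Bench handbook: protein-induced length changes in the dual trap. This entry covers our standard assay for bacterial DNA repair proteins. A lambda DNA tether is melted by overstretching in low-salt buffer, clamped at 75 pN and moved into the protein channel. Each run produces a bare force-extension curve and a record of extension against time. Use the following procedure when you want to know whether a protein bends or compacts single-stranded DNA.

1. Fit bare single-stranded DNA in the assay buffer to an extensible freely jointed chain, x(F), and calculate x(75) − x(37.5). Expect about 0.05 nm/nt. Melted tethers usually retain a slack complement, and a protein that couples the strands halves the load on each, giving this much shortening without compaction.

2. Compare your amplitude with that value. A match points to coupling, and less may mean partial coupling, so convert neither into length per protein.

3. Always repeat on a true single strand at matched force and buffer. Overstretch a construct nicked twice on one strand to release the segment, then verify its bare curve. The numerical match is only indirect evidence, and this step tests whether the second strand matters.

4. Check occupancy, c/(c + koff/kon), from binding and washout rates at concentration c, because sparse binding also shrinks signals.

5. Judge conformation from the single strand at several forces, because tension opposes compaction.

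Step 1 does not apply to base-paired S-DNA, two already taut strands, or a tether that has lost its complement.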